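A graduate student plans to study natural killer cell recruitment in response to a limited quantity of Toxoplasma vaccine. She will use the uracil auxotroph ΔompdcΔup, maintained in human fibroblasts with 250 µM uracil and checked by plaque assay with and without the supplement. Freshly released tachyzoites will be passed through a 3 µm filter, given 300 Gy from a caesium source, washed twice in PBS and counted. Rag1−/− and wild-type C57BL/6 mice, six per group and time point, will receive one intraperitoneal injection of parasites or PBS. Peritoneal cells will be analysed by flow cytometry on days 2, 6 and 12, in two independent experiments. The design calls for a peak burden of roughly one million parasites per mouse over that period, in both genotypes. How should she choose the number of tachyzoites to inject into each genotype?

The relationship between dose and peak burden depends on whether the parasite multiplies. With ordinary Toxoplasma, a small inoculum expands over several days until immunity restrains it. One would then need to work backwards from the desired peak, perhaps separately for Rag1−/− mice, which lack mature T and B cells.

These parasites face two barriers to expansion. The first is their need for uracil, but is that barrier complete inside a mouse? A plaque assay with and without supplement says little about slow growth on traces of nutrient. If she were injecting unirradiated parasites, host uracil might support some divisions, and mice unable to clear them could overshoot the intended burden by day 12.

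The second barrier removes that worry. A dose of 300 Gy damages DNA enough to prevent sustained division however much uracil is available, and it does so regardless of the host's lymphocytes. Irradiated tachyzoites can still invade cells and provoke an innate response, but their number should be greatest at about the time of injection. The genotypes may clear them at different rates, which changes the decline without raising the peak. Unequal doses would only confound genotype with the stimulus for natural killer cell recruitment.

She should inject about one million tachyzoites per mouse in both genotypes, counted after the final wash. She should use the same suspension promptly for both, since tachyzoites lose infectivity outside cells.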